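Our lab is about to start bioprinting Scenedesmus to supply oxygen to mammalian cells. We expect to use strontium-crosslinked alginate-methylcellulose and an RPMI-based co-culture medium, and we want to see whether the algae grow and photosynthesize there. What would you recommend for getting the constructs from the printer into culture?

Soak them for five minutes in the algae's own TRIS-phosphate medium as soon as crosslinking ends. Make it with sodium nitrate at 0.75 g/L, leaving out ammonium chloride. Without this step, Scenedesmus entering the RPMI medium seems fine initially, yet fails to grow and stops photosynthesizing detectably by day four. The reason is still unexplained. A quick wash rescues just a fifth or so of normal yield. Give the prints ten minutes in 70 mM SrCl₂, drain them, soak immediately for the full five minutes, and then switch to co-culture medium.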